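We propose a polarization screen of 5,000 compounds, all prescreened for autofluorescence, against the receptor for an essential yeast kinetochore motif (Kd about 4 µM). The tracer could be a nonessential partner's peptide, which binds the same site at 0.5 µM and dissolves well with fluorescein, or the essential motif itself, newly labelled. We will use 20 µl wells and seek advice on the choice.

Fluorescent compounds would be most reviewers' first objection, but your prescreen answers it.

My concern is loading a label onto something with little margin. Extra bulk or stickiness can tip a barely adequate molecule into failure. A degradation tag, even uninduced, kills yeast that rely on a weakened Dbf2 kinase, probably by lowering its activity further.

Your motif is already marginal as a tracer, needing about 4 µM protein for half binding, which would blunt inhibitors. Separately, dye might make it insoluble, which is hard to predict. You could lose the screen altogether.

Choose the first option, since a tracer qualifies by its site, affinity and solubility, whatever its biological importance. Start with 0.1 µM tracer and 0.55 µM receptor, revalidated in plates with DMSO. Keep the essential motif unlabelled, require displacement in a titration to 80 µM, and confirm hits against the essential partner by pull-down.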